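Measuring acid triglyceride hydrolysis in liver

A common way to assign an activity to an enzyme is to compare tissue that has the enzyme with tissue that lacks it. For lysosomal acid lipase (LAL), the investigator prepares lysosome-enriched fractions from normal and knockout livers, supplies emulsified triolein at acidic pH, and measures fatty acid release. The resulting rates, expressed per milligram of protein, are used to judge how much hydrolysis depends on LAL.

The most consequential choice is the phospholipid coating the substrate. Phosphatidylcholine (PC) is convenient, but it carries no net charge, and LAL requires negatively charged lipids for full activity. Other hepatic acid lipases do not. With PC alone, knockout fractions may retain essentially all of the wild-type rate, and further replication cannot expose the deficiency.

1. Match the emulsion to the question. For LAL, use 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. To favour the other lipases, emulsify with 45 µM PC only.
2. Verify lysosomal enrichment in both genotypes, since fatty liver separates poorly.
3. Sonicate the dried lipids into 100 mM sodium acetate, pH 4.5, and supplement with 5% fatty-acid-free albumin. Combine with an equal volume of sample containing 50 µg protein for one hour at 37 °C. Hold detergent constant, as Triton X-100 depresses activity.
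4. Pilot both emulsions on the same fractions. Include vehicle, the LAL inhibitor Lalistat 2 and the general lipase inhibitor orlistat, each inhibitor at 20 µM.
5. Subtract the Lalistat rate from the vehicle rate to estimate LAL activity. State the resistant remainder separately in absolute units.
6. Calculate group size as approximately 16(SD/Δ)² + 1 for 80% power, where Δ is the pilot genotype difference and SD is the standard deviation between animals. If Δ is negligible, change the emulsion or compare Lalistat-sensitive rates.

In a sound assay, the charged emulsion separates the genotypes further, Lalistat scarcely affects whole-body knockouts, and orlistat suppresses most hydrolysis in both groups.

The charge requirement is well established, but evidence for near-equal totals is limited. Repeat the pilot whenever the model, diet, tissue or buffer changes. Hepatocyte-specific knockouts may acquire LAL from other cells, and comparable residual activity should not be assumed for cholesteryl esters, where LAL is limiting.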